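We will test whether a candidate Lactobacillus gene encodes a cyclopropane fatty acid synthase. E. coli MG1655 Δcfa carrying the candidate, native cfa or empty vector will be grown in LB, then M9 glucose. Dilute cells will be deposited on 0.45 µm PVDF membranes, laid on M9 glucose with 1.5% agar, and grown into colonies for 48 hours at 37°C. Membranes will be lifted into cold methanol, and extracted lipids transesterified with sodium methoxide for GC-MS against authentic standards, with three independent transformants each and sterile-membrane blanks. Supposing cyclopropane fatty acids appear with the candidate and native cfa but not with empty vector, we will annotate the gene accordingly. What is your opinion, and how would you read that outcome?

The GC-MS will detect cyclopropane fatty acid esters whatever their origin, so it is worth asking whether they could appear without an active candidate. The host's own synthase is deleted. LB, agar and membranes could contribute lipids, but growth on M9 dilutes carryover, lifting the membrane leaves the agar behind, and any remaining background should also appear in the blanks or empty-vector colonies.

Misidentification deserves thought because a cyclopropane ester has the same mass as a monounsaturated ester with the same carbon count, and their spectra are similar. Retention times against authentic standards address this, with native cfa providing a biological comparison. Sample preparation is unlikely to create or erase the signal: sodium methoxide releases phospholipid acyl chains while preserving rings that harsh acid treatment can damage.

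A real activity could be hidden if the enzyme lacked substrate, but E. coli supplies S-adenosylmethionine and phospholipids containing palmitoleate and cis-vaccenate, the latter being the precursor of lactobacillic acid. Oxygen and growth phase vary within a 48-hour colony, which could alter product amounts, but that would not explain presence versus absence in a deletion host. Indirect activation of a host enzyme is also unlikely, since MG1655 has no known second route to these lipids.

I would go ahead as planned. If the candidate were inactive, its colonies should resemble the empty-vector colonies, so the outcome you describe would be strong evidence that it encodes a cyclopropane fatty acid synthase. I would annotate it on the basis of heterologous complementation in E. coli, and I am confident that the risk of a false assignment is low.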